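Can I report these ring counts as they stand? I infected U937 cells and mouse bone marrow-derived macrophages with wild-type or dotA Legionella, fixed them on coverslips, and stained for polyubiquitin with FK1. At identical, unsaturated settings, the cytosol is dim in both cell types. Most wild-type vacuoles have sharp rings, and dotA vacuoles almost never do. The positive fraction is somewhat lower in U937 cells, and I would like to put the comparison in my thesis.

A hasty verdict that the lower U937 count is a staining artifact would get your experiment wrong. That artifact arises when FK1 lights up cytosolic polyubiquitin so strongly that rings disappear, even around wild-type bacteria. The remedy then is to break the cells gently and stain vacuoles from a postnuclear supernatant. Your cytosol is dim in both hosts, however, and your controls separate clearly, so go ahead with the intact-cell counts.

Identify vacuoles independently of FK1, set the threshold from dotA, and score at least 100 per replicate. Report both fractions with their variation between replicates before deciding whether they differ. For orientation, expect roughly 65–80% positive in the mouse macrophages and about 55% to over 70% in U937 cells, so a modest gap is unsurprising. Isolation would be only an optional cross-check.

Labs disagree about masking in U937 cells, and it remains unconfirmed in Drosophila Kc167 cells. Because your clean staining may not carry over everywhere, look again at the cytosol and both controls with each new batch.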